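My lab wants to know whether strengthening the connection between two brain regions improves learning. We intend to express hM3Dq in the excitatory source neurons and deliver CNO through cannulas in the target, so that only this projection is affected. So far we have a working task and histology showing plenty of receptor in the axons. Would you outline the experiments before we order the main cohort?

The common approach is to infuse CNO and assume that the pathway is activated, but terminal hM3Dq can suppress transmission. At rat ventromedial prefrontal inputs to the basolateral amygdala, tentatively expect evoked currents to lose about a third. The evidence is narrow and slice-based, and other labs' findings are mixed, so establish the direction in your projection.

1. Co-express channelrhodopsin and hM3Dq, prepare channelrhodopsin-only controls, and wait about six weeks.
2. Cut target slices that exclude the source cell bodies. Record EPSCs near 100 pA at −70 mV in picrotoxin, giving two flashes 50 ms apart every 30 seconds. Staining for c-Fos cannot measure release.
3. After five stable minutes, apply 10 μM CNO and average the last five minutes. Evaluate 100 × (CNO − baseline)/baseline with a two-sided test.
4. Divide the second EPSC by the first. A rising ratio with a falling first response suggests reduced release. Both should stay flat in controls.
5. Order the cohort only if transmission increases, crossing receptor with drug and monitoring locomotion. Otherwise, validate optogenetic or cell-body activation, remembering that either may recruit collaterals.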